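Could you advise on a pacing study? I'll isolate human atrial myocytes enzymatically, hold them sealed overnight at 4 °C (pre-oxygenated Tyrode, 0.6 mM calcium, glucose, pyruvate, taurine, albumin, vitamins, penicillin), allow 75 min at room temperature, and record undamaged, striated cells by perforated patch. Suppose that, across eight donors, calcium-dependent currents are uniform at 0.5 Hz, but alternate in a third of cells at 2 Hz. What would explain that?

At 0.5 Hz, the sarcoplasmic reticulum has two seconds to refill and recover its ability to release calcium. At 2 Hz it has only 500 ms, so in slower-recovering cells a large release leaves the next one small. Large releases inactivate L-type current faster and drive more sodium–calcium exchange, making the currents alternate too.

Could overnight storage be responsible? It might nudge the threshold rate, and hence the exact fraction affected, but cold, substrates and low calcium limit deterioration, and your cells are intact and stable at 0.5 Hz. Channel rundown would give smaller or steadily declining currents.

The explanation is rate-dependent calcium alternans, with a third of cells reaching their threshold by 2 Hz.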